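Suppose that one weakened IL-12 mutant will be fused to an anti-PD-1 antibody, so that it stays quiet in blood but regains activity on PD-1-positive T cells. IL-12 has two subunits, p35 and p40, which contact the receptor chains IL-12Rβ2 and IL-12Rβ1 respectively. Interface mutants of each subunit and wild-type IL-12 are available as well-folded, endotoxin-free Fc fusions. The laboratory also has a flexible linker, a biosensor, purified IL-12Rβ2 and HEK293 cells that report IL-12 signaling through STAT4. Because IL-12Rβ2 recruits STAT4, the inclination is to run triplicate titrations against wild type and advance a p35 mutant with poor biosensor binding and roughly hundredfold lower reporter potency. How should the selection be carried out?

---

The useful mutant must be weak in solution yet strong when held on a PD-1-positive cell. Does the proposed screen test both? HEK293 reporters do not normally carry PD-1, and the Fc fusions have no targeting arm, so it measures only the weakness.

Could that weakness be an artifact? The proteins are well folded and endotoxin-free, and triplicate titrations should easily resolve a hundredfold shift, so I am not worried there.

Does STAT4 recruitment make p35 the right subunit? Signaling requires both receptor chains to bring their kinases together, so weakening either interface can reduce it. Where STAT4 docks inside the cell does not tell me which outside contact to weaken.

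What, then, can the antibody restore? It raises the local cytokine concentration at the membrane, which compensates for poor capture from solution. IL-12 capture relies substantially on p40 binding IL-12Rβ1, after which p35 engages IL-12Rβ2 within the membrane. With weakened p40, the antibody could take over capture and leave the second contact intact. With weakened p35, the defect lies in a step that already benefits from membrane confinement, so another tether may add little. Selecting for poor IL-12Rβ2 binding therefore risks a molecule that stays quiet everywhere. That makes me lean toward p40, though only moderately, since PD-1 density and linker geometry also matter. I am much surer that equally weak mutants can differ in rescue, and that the biosensor cannot distinguish them.

Select on rescue directly. Use the flexible linker to fuse several p35 and p40 mutants of graded potency to the antibody, express PD-1 in the reporter line at levels resembling activated T cells, and titrate on matched positive and negative cells alongside wild type. Include PD-1 blockade to confirm that any gain comes from targeting. Advance whichever mutant gives the widest potency gap between the two lines while recovering nearly full signaling on the positive cells.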